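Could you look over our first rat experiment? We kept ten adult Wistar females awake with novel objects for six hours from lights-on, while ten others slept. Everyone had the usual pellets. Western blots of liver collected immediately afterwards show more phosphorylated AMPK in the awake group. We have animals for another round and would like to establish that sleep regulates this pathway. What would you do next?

Such signals can arise because enforced waking also alters energy balance. Freely fed mice can shed roughly 5% of their weight, though laboratories disagree, and eating may stay level or more than double. Check your rats first by measuring consumption and comparing weights with baselines taken at the same hour.

If they get lighter, go beyond pair-feeding: include sleeping rats fasted to an equal loss, or supplement the awake ones. If they overeat, equalize portions or fast both groups, still watching weight for a deficit. Should fasting alone raise phosphorylation similarly, your effect may be metabolic.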